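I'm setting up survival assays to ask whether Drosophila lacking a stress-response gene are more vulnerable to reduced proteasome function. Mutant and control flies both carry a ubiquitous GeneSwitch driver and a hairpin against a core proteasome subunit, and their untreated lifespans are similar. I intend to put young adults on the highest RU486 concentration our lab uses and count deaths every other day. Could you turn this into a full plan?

Choose the RU486 dose before committing to large cohorts. A stress response may compensate for a partly depleted proteasome, but near-complete loss can kill flies equally fast with or without your gene.

1. Pilot control flies at your top concentration, a quarter of it and a tenth of it, alongside vehicle. Keep age, sex, temperature and crowding constant.
2. Pick a dose that shortens life clearly but modestly. About 15–20% is a provisional target, borrowed from limited worm evidence, so carry a second dose forward too.
3. Run both genotypes at those doses and on vehicle. Include driver-only flies to reveal effects of the drug itself.
4. Compare the induced genotypes by log-rank test, and compare their fractional losses, each calculated as 1 − (induced mean lifespan / vehicle mean lifespan).
5. Measure the subunit's transcript by qRT-PCR, since genotypes that eat different amounts may receive different knockdown.

If both populations collapse early and together, reduce RU486 before dismissing the gene. If neither responds, raise it.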